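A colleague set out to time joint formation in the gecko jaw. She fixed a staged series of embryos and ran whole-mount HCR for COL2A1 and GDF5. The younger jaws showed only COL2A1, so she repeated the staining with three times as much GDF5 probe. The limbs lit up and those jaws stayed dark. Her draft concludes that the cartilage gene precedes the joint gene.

**Review:** The conclusion rests on a negative that remains untested. Her repeat shows that the probe works in limbs, but faint expression in dense jaw tissue can escape a whole mount even at higher concentrations. She should freeze fresh, unfixed heads, cryosection the entire joint region, fix the slides briefly, and probe for both transcripts. The series must cover every dark stage and reach one that is negative on sections. An order is defensible only if a gap persists there, judged against no-probe controls across neighboring sections and several animals.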